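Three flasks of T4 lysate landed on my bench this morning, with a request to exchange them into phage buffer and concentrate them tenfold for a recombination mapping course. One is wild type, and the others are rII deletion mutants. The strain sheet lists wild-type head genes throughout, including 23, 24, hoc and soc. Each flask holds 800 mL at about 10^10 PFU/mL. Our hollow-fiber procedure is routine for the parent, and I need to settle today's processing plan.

Does being mutant make these risky to pump? The concern arises with altered heads, particularly those lacking both gp24 and Hoc, which can lose infectivity despite being retained. I would default to size exclusion for such a strain. These deletions are in rII, however, and leave the capsid identical to the parent's, so our experience with the parent applies. I will run all three through the cartridge at the usual settings, clean it between strains, and titer the finished stocks as always before handing them over.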